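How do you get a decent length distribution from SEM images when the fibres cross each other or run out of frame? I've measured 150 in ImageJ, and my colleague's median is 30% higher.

Measure only fibres you can trace from end to end, use a fixed rule for choosing them, and correct for the frame edge. A 30% gap is more likely to come from different rules than from sampling noise, although 150 is thin for a broad distribution.

The likeliest cause is crossings, where one of you stops at a junction and the other traces through. Follow the fibre with the segmented line tool, using continuity of direction and width, and log ambiguous ones as unresolved. Next comes selection, since picking by eye favours long fibres and you may have different cutoffs for fragments. Agree a minimum length and measure everything eligible in randomly chosen fields. Also check both scale calibrations, particularly if images were resized.

To tell these apart, independently measure the same 30 numbered fibres, saving the traces in ROI Manager. A constant ratio means calibration, a few large disagreements mean tracing, and agreement means the gap came from fibre or field selection.

For edges, simply dropping cut fibres biases you short, because long ones hit the border more often. Stitch overlapping images, draw an inner counting frame, and include each fibre whose uppermost end lies inside it, following it outside as needed. With existing images, keep the complete fibres and weight each by WH/((W − x)(H − y)), where W and H are the image dimensions and x and y are the fibre's bounding box dimensions. This cannot recover fibres longer than the field, so aim for a field several times your longest fibres.

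If more than roughly one in ten is unresolved, remake the sample five to ten times more dilute, on silicon or a polycarbonate membrane. Avoid extra sonication, which can shorten fibres. Then measure 300 to 500 across at least three preparations, and report the median with a bootstrap confidence interval, the interquartile range and the fraction excluded.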